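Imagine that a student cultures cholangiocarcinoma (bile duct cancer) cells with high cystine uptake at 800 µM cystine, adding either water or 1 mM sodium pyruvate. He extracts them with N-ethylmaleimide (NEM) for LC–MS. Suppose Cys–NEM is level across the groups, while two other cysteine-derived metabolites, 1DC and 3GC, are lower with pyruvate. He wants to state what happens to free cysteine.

**1. Does the level signal show that free cysteine is unchanged?**
No. In these cells pyruvate ties up cysteine as 2MTDC, an adduct depleted by NEM extraction. An irreversible trap pulls cysteine from adducts that reverse during handling, so he has measured chemically available cysteine.

**2. Do the lower metabolites prove that it fell?**
They do not, although that is a likely explanation. Both are irreversible conjugates of cysteine with triose phosphates, which pyruvate might be draining. They are also exported, and neither is a validated measure of free cysteine.

**3. What should he do next?**
He cannot match pyruvate, the usual precaution, so he should repeat the experiment with parallel wells. One set keeps NEM, and the other gets 500 µL of plain 80% methanol per well for 2MTDC and triose phosphates. A known amount of cysteine, pre-reacted with excess pyruvate and taken through both solvents, lets him estimate the bound share of Cys–NEM. If this is substantial and differs between groups, he should report 2MTDC separately, adding the conjugates as support only if triose phosphates and export into spent medium are stable.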